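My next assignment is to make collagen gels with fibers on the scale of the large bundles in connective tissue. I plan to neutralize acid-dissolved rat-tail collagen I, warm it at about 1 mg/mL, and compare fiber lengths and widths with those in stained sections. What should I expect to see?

That plan will give me a fine mesh. Crowding with 8 kDa polyethylene glycol (PEG) can give long, thick bundles, while bigger PEG gives smaller fibers. Gelling at 4 °C might not reproduce those bundles, though little evidence exists and I'd need images to tell.

I'll aim for 100% fractional volume occupancy by bracketing around 200 mg/mL final 8 kDa PEG, with an hour at 37 °C and two PBS washes. I'll image a cell-free pilot, check stiffness, and keep the recipe if it gives even bundles nearer my target.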